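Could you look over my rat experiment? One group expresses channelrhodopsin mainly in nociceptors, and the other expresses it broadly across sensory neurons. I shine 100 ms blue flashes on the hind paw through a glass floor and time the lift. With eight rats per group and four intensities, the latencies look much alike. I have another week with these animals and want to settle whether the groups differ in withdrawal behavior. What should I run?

Add trials in which the light rises slowly, counterbalanced with your flashes. A sudden onset makes afferents fire together, so groups can look alike across flash intensities yet separate under gradual light.

Use a mounted source with a fixed spot, and program I(t) = Imax × t/15, with t in seconds. Pilot Imax until the quicker group lifts at about 1–2 s, then keep it for everyone. Give each rat at least seven ramps, two minutes or more apart, switching off at withdrawal. Retain nonresponses as censored at 15 s.

Calculate each rat's median latency and coefficient of variation (SD/mean), and compare both between groups, with eight values per group. A rat that alternates between prompt and late lifts can have an ordinary median. Plot cumulative latencies for each waveform too.

Verify on video that late responders stayed in the beam, and run full ramps on opsin-negative rats to exclude heating. This approach rests on limited work in mice, so let your pilot establish whether the settings suit rats.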